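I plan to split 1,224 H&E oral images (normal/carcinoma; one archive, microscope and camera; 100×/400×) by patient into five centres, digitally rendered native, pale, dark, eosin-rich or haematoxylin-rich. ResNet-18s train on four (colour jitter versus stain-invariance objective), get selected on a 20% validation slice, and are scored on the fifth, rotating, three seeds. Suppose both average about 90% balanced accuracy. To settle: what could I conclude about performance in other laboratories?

Digital rendering changes the colour of existing images, so all five centres still share one archive's fixation, sectioning, optics and camera. Real laboratories differ in all of these, and in their patients. Both training methods also target colour variation, the only systematic difference between these centres, which makes the test favourable to them.

The 90% therefore supports performance on new patients from this archive under the simulated stains, with no evident advantage for either method. It does not estimate accuracy in other laboratories, where performance could well be lower and the methods could diverge. That requires scoring the frozen models on slides independently prepared and imaged elsewhere.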